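A measurement that cannot tell a structure from its immediate surroundings will give the structure credit for both.

Consider nanoparticles dispersed in oil above water. They can settle onto an interface that repels them, probably after dissolved water makes them aggregate. A stiffness probe senses the growing deposit, which is easily reported as an adsorbed layer.

Or consider imaging caveolae, tiny pockets in the cell surface. Clathrin-coated pits lie so close that proteins on their edges overlap the pockets. Unless clathrin is labelled too, those proteins can be listed as caveolar components. The physics differs, but the mistaken inference is shared.

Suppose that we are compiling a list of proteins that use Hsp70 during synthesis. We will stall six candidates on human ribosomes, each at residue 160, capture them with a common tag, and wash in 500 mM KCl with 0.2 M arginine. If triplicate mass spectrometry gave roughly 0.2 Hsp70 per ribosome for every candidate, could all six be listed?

The assay measures whole complexes, while the claim concerns only their chains.

| Signal | Assigned to | Alternative source |
|---|---|---|
| Stiffness | Adsorbed film | Sediment |
| Fluorescence | Caveola | Adjacent pit |
| Hsp70 abundance | Nascent chain | Ribosome or tag |

Chain binding would be overestimated, and all six entries might be unsupported.

Surviving a stringent wash is no assurance, because washing can probably generate chaperone sites. This buffer can remove most 40S subunits, and residual Hsp70 appears to grip eL24 on the uncovered interface. The evidence comes from one nascent protein, so each candidate needs checking.

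Look for small-subunit depletion and recovery of eIF6, a marker of free 60S. Add lengths spanning unfolded and folded states. Map DSBU crosslinks, using links between the chain and uL29 to show that the chain is detectable. List candidates with length-dependent occupancy and direct Hsp70 contacts, and leave the others undecided until gentler purification or in-cell measurements can test them.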